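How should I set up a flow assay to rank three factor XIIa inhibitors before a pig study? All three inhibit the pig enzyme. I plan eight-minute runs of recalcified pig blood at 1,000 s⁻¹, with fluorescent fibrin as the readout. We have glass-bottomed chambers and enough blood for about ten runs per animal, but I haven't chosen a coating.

Start with how much your untreated sample will be asked to produce. When a system is nearly idle, disabling even an important part changes little. Yeast that store only steryl esters make so few fat droplets at 30°C that losing a key assembly protein looks mild, whereas growth at 37°C raises droplet numbers and exposes the defect.

Your tempting choice is plain collagen, since tissue factor (TF) should bypass the target. That could be your cool culture, with so little fibrin that all three compounds look equally feeble.

With human blood, immobilised TF can actually increase the amount of fibrin lost to factor XIIa inhibition. Not every lab finds this, and for pigs it is only a suspicion, so pilot it. Coat two 2 µL spots of collagen I at 50 µg/mL. After an hour, rinse, overlay the downstream spot with about 500 pM TF, and block. Titrate TF so that vehicle fibrin builds mostly from minute four to eight. Check that a saturating dose of a proven blocker of the pig enzyme lowers it, and adjust TF if not. Then rank your compounds primarily on that spot, by absolute coverage lost within each animal.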